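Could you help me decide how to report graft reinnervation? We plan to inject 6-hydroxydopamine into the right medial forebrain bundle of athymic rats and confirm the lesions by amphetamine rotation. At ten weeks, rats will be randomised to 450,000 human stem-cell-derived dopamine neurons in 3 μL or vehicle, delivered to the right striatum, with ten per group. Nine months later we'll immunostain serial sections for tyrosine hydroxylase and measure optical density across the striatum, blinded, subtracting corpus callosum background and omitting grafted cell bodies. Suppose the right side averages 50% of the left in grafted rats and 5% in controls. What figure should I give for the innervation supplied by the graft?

Tyrosine hydroxylase staining detects rat and human fibres alike, so the grafted striatum's signal includes any host axons that survived the lesion. Your randomised vehicle group measures that contribution, including nine months of spontaneous recovery, at just 5%. For host fibres to explain much of the rise, the graft would have to make them expand severalfold, which is unlikely after a near-complete bundle lesion.

Report that the graft supplied about 45 percentage points of intact-side tyrosine hydroxylase optical density, bringing the striatum to 50% compared with 5% in controls. Give both group means and the confidence interval for their difference, using each rat as one observation.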